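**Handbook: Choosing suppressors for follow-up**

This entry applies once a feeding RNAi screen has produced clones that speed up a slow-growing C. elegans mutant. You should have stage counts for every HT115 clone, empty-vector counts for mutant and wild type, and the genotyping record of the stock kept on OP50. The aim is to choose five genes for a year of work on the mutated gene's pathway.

Most people would rank clones by improvement over empty vector. That control shares the strain's background, however, so the winners may suppress an unrelated mutation. The copper-importer mutation in RB2355, for example, hardly affects growth on OP50 but roughly doubles development time on HT115 alone.

1. Obtain an independent null allele and several outcrossed homozygous lines. You need both because linked mutations often survive outcrossing.
2. Bleach these, the screened stock and wild type. As little as 1% OP50 in a lawn can make an affected line look healthier.
3. Place eggs on OP50 and on pure empty-vector HT115 to isolate the effect of food. Time them to mid-L4 in three replicates of over 50 animals, allowing at least five days for slow growers.
4. Compare alleles. If the independent null grows normally, suspend the shortlist, since the delay probably comes from the background. A shared delay rescued by the intended gene is real.
5. Retest hits in a validated line and the independent allele, each against its own empty-vector control. Commit only to those that work in both.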